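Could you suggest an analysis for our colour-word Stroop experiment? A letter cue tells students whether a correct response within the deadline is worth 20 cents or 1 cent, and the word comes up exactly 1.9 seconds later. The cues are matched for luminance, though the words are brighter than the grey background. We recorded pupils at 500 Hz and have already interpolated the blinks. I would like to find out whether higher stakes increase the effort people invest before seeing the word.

Make the speed of dilation your primary outcome. With a predictable word, effort seems to be recruited just in time, leaving the slow pupil little chance to grow. Late size relative to a pre-cue baseline may show nothing even when the rates clearly differ.

First, align the traces to word onset and average over both stakes. Find where the last rise begins, probably near −700 ms, and commit to that start.

Next, set the end at +200 ms. I would ordinarily use +300 ms, but your bright words could trigger constriction.

Then, for every student's average at each stake, compute slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is pupil size and t is in seconds. No baseline correction is needed. Compare the stakes with a paired test, reading steeper slopes as suggesting more preparation.

Finally, since the window is not widely validated, inspect linearity and try slightly different boundaries. Check whether steeper slopes accompany quicker answers, include size as a secondary result, and acknowledge that reward-related arousal remains possible.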